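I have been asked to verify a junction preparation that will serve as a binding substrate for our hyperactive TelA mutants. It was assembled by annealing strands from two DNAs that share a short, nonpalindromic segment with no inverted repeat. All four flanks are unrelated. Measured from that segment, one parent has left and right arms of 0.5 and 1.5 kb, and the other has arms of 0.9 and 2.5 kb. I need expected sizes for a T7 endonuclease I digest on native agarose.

My first decision is which cleavage model fits. Junctions that hyperactive TelA forms at perfect inverted repeats come apart mainly into single arms with this nuclease, even in short digests. An inverted repeat with only an asymmetric centre can do that too. But this preparation was annealed, has no inverted repeat and has four different flanks. It is an ordinary asymmetric junction, whatever protein we add later. I will use the normal prediction that two opposing strands are cut, leaving two arms per product.

1. I calculate the products for the axis that restores the parental combinations. These are 0.5 + 1.5 = 2.0 kb and 0.9 + 2.5 = 3.4 kb.

2. For the other axis, I join each left arm to the other parent's right arm. That gives 0.5 + 2.5 = 3.0 kb and 0.9 + 1.5 = 2.4 kb.

3. I check the totals. Each pair adds up to 5.4 kb, the DNA content of the whole junction. Branch migration within the shared segment will not change the product sizes, because one arm gains what its partner loses.

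4. I purify the slow band before digestion. Any leftover parental duplex would otherwise sit on top of the 2.0 and 3.4 kb products.

5. I set up the usual digest, a junction sample without nuclease, and a digest of each parental duplex. Those controls will reveal contaminating fragments and cutting unrelated to the branch.

6. I run everything beside a ladder on a gel that separates 2 to 4 kb well. The two product pairs need not be equally strong, since the enzyme may favour one axis.

If the slow band turns into the predicted pairs only when nuclease is present, and the parental duplexes stay intact, I will pass the preparation for the binding work.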